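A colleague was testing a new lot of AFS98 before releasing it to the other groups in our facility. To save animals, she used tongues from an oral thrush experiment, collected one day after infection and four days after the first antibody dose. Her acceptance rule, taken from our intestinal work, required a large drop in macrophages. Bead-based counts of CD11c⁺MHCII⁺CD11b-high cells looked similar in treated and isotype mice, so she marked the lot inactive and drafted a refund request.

Hold the request, because active antibody can give this result. In acutely infected tongue, brief CSF1R blockade removes Langerin⁺ dendritic cells, while the Langerin⁻ macrophage-like cells dominating her gate remain near control numbers. She should include trypsin in the collagenase digest to release intraepithelial cells, then count Langerin⁺ CD11c⁺MHCII⁺ cells against infected isotype controls. Borrowing the intestinal CD64 gate would also mislead, since tongue Langerin⁺ cells are CD64-high. A large Langerin⁺ loss indicates activity. This pattern has limited support, so she should confirm it in stained epithelial sheets before releasing the lot.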